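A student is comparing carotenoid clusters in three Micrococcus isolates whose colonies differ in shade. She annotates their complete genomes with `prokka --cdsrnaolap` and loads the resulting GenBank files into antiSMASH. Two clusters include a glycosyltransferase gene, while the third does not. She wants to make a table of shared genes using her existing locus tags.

**1. How are such gene lists produced, and when can that mislead?**

antiSMASH adopts Prokka's calls. By default, Prokka removes coding sequences overlapping predicted RNAs on either strand, creating false absences that unannotated input avoids.

**2. Could that explain her missing glycosyltransferase?**

No. Her command included `--cdsrnaolap`, which retains those coding sequences, so the overlap rule removed nothing.

**3. How should she proceed?**

She should keep her antiSMASH results and locus tags, tabulate genes by protein similarity and order, and record the absence after the routine tblastn confirmation.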